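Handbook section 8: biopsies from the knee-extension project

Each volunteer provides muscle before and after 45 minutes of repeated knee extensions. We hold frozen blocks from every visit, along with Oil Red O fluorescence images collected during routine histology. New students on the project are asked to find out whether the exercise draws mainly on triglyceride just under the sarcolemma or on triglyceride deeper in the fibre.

1. Do not answer from the archived images alone. However tidy it looks, Oil Red O exaggerates the peripheral share and can hide central loss, so restaining is the essential step.
2. Fix fresh cryosections and label fibre type and laminin, so that fibres can be classified and outlined. Mount each pair together to equalise staining.
3. Incubate with BODIPY 493/503 for 20 minutes away from light, because it reveals droplets that Oil Red O misses.
4. Image within a day, since droplet counts can decline. Use 488 nm excitation and log the emission window.
5. Sample at least 13 fibres per type per biopsy to stabilise the means.
6. With fixed thresholds, calculate 100 × stained area / region area. Use both 2 and 5 µm borders, because width can alter the answer.
7. Test the region-by-time interaction to compare losses directly. Changes should exceed the serial-section variation (100 × SD / mean).
8. Seek electron microscopy for strong claims, because BODIPY's own accuracy has had little independent checking.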